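Can including more data make an estimate worse? When people practise an unfamiliar pointing task, their first errors mostly reflect learning how it works. Fitting these together with later trials understates their steady correction rate. Pooling misleads whenever an influential portion of the data doesn't reflect the process of interest.

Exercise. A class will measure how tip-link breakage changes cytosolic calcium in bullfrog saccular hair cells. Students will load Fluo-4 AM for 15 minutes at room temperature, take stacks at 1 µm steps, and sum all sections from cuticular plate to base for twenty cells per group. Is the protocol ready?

Solution. Summing treats every depth as equivalent, yet a bright, unchanging layer would reduce any percentage change. The apical sections may distort this sum as the learning trials distort the fit, leading students to underestimate the response.

The grounds for suspicion come from chick hair cells. Their upper soma retains dye, apparently in organelles, and stays bright without transduction even after brief room-temperature loading. Their lower half loses about half its fluorescence when tip links break. Frog cells need their own check, so first plot intensity against depth in several control and treated cells. If apical puncta persist, sum only from mid-cell to just inside the basal pole. Lower that boundary if puncta cross it, and use equal-sized regions in both groups.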